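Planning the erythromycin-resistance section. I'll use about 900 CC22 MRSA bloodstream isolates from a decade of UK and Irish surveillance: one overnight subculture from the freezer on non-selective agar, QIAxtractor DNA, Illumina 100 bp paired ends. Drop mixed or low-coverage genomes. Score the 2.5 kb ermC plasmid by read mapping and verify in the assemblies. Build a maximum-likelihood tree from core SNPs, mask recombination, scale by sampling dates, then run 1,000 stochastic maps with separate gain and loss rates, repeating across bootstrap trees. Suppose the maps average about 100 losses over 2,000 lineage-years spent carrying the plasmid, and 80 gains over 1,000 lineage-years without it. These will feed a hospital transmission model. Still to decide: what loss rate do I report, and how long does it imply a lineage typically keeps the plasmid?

The obvious estimate is losses divided by time at risk: 100 over 2,000 plasmid-carrying lineage-years, or 0.05 per lineage-year. The 1,000 plasmid-free years belong only to the gain rate, which is 0.08 per lineage-year.

What could undo this is plasmid loss in the laboratory, since a false absence would be mapped as a loss on a terminal branch. With roughly 600 carriers, dozens would need to become negative to inflate the count seriously. Small ermC plasmids are multicopy and generally stable over one overnight growth, and read mapping would still detect them if only some cells had lost them. Total DNA extraction and short-read sequencing also recover a 2.5 kb plasmid well. A single subculture is therefore very unlikely to explain much of the signal.

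The straightforward estimate holds. I will report about 0.05 losses per carrying lineage-year, with an interval taken across maps and bootstrap trees. At a constant rate, a lineage keeps the plasmid for a mean of about 20 years, with a median of about 14.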